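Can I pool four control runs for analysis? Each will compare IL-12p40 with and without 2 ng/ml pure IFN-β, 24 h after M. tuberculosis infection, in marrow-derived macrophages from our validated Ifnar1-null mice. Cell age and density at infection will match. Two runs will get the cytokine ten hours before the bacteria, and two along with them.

Unequal gaps between a treatment and a challenge can make runs incomparable, because cells may be reconditioned while they wait. In wild-type macrophages, your two schedules would pull in opposite directions: IFN-β at infection lowers IL-12p40 and TNF-α, while 8–12 h of prior exposure raises them, even with more IL-10 present.

Whether or not priming explains that, the cells must detect the interferon for it to happen. Yours lack an essential chain of its receptor, so ten hours of exposure delivers no more signal than none. Pool all four as usual, comparing treated with untreated infected wells within each run, and expect ratios near one.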